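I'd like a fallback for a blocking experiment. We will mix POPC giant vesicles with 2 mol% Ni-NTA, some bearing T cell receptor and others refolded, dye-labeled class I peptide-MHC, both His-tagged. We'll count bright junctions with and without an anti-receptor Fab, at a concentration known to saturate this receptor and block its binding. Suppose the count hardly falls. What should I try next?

Most people would blame too little Fab, but yours is saturating.

Consider instead that you are blocking one partner while counting every junction, including those between identical surfaces. A membrane holds its proteins close together and in register, which probably turns negligible self-attraction into a collective grip. Blocking some other molecule leaves that grip intact.

Your surviving junctions could thus be pairs of peptide-MHC vesicles, which the Fab has no reason to affect. You might reject a good blocker because it failed to break contacts that never involved its target.

Next, leave out the receptor vesicles altogether. Refolded, labeled class I complexes can produce adhesion and bright interfaces unassisted, unlike many proteins attached the same way. Use your usual loading, with CD2 alone as a negative control. Subtract background and divide each junction's intensity by the two free-membrane intensities added together. A mean above 1 across three preparations, while a lipid dye stays near 1, marks self-binding. Then repeat the block with a lipid dye identifying the receptor vesicles, and judge the Fab only on ligand–receptor pairs.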